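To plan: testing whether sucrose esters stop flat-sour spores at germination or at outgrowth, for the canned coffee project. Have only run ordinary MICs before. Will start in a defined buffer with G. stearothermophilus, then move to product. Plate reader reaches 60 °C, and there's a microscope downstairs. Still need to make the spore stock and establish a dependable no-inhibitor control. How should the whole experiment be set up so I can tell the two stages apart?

I'll score germination and outgrowth separately, and add the ester either before or after germination. The late addition is the key comparison, since an MIC lumps both stages together.

1. I'll sporulate on nutrient agar with about 10 mg/l manganese sulfate at 55 °C for about four days, bagging the plates. After repeated cold water washes, I want over 95% phase-bright spores, ideally from three batches.

2. For the control, I'll compare no activation with 10 and 30 minutes at 100 °C, then try 100 mM glucose or 10 mM L-valine in HEPES buffer, with tryptic soy broth as the benchmark. If I clean the stock with 50% ethanol, I'll wash it and skip the heat, since ethanol itself activates these spores and boiling afterwards can nearly abolish their glucose response. I'm aiming for at least 70% germination reproducibly. Outgrowth will need broth, as buffer won't support it.

3. To test germination, I'll use 0, 0.25, 1 and 4 times the MIC, starting at OD600 0.5 and reading a sealed, prewarmed plate every two minutes for up to four hours at 55 to 60 °C. I need solvent and no-germinant controls, plus spore-free blanks because the esters can be cloudy.

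4. To test outgrowth, I'll germinate without ester, then transfer into broth at the same doses and follow for six to eight hours. The MIC needs rechecking at this inoculum.

5. In both arms, I'll score 200 spores per time point as bright, dark or elongating, assuming the microscope has phase contrast. Staying bright with no OD drop means blocked germination, while darkening without rods means blocked outgrowth. Terbium detection of DPA release is my fallback.

6. Washing and plating will show whether inhibition reverses.

In coffee, turbidity means switching to plate counts before and after heating, starting with 80 °C for 15 minutes and checking that this kills germinated spores. Loss of heat-resistant counts then marks germination. I'll extend the doses upwards, since milk fat and protein bind the esters.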